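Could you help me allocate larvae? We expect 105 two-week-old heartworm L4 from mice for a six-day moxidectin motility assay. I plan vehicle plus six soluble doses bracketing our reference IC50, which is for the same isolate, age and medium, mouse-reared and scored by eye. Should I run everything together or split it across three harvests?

You are borrowing a dose range, so replication only helps if that range transfers. Artificially raised organisms often succumb more easily than those grown in their natural surroundings. Cultured L4, which are stunted, give a moxidectin IC50 near 0.3 µM, against tens of micromolar for host-reared ones. Moving between them means extending the series by two to three logs, solubility permitting.

That error needs a change of rearing, though, and your reference already describes mouse-reared larvae. Keep your bracket. Use three independent harvests of 35 larvae, with five in each of the seven conditions. Fit each harvest separately, and report the three IC50s with their geometric mean.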